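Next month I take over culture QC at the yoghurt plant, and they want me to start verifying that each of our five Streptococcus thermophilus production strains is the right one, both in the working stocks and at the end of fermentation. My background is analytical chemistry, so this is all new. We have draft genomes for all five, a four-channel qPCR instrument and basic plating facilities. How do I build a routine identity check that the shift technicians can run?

I would use one strain-specific probe qPCR per strain, split across two tubes, each including an S. thermophilus species control.

1. Have a bioinformatician find regions unique to each strain, checking against all your other cultures. Junctions between CRISPR spacers often work well, but avoid the changeable leader end, plasmids and prophages. Near-identical strains may need SNP assays.

2. Design 80 to 150 bp products. Start with 400 nM primers, 200 nM probe and 40 cycles of 95 °C for 15 seconds and 60 °C for 60 seconds, after enzyme activation.

3. Standardise extraction. For yoghurt, clear the casein with citrate or alkaline EDTA, pellet the cells and use a Gram-positive DNA kit.

4. Validate selectivity, detection limit and matrix effects as you would in chemistry. Test every assay against all five strains, singly and then multiplexed, aiming for 90 to 110% efficiency and detection of a 1% wrong-strain spike.

5. Give technicians pre-aliquoted strips, positive controls, an extraction blank and a no-template control. Set pass, repeat and escalate limits from about 20 good batches, using the difference in threshold cycle between strain and species signals.

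Because qPCR also detects dead cells, plate stocks and disputed samples on M17 with lactose and test colonies. For occasional checks, outsourced CRISPR sequencing is simpler. Keep reference stocks at minus 80 °C, and never open amplified tubes near the setup bench.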